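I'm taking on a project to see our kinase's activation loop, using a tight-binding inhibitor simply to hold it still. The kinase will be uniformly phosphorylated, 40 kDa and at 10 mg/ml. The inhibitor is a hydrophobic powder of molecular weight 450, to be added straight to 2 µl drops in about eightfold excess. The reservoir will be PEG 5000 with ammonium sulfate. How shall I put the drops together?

Mixed phosphorylation is the obvious threat to a clear view of the loop, but this preparation is uniform. The open question is how a lot of poorly soluble material gets into a small aqueous volume. It has to travel in a concentrated stock, and once that stock disperses, its solvent can do little to keep it dissolved.

Eightfold excess means about 0.9 mM inhibitor in a salty drop. From DMSO, much of that could come down as solid. With no crystals, I might decide that the loop is still too mobile and spend months on new constructs. Using less inhibitor could leave sites empty, which would defeat the reason for adding it.

Dissolving in DMSO is therefore no guarantee against precipitation that blocks growth, and the stock solvent is the thing to vary. I'll dissolve 1 mg in 222 µl of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, giving 10 mM. Then I'll mix 1 µl kinase with 1 µl reservoir and add 0.2 µl stock. This vehicle can rescue crystallization, probably by forming micelles, but the evidence is narrow. I'll set matching DMSO drops, plus controls omitting protein or inhibitor for both solvents. Before interpreting the loop from either set, I'll confirm the inhibitor in an omit map.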